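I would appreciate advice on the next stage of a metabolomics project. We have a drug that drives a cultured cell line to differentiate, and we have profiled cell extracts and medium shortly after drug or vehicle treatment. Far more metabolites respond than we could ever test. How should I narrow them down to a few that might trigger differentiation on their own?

Most people would start with the biggest intracellular increases, but these may be bystanders, and an active molecule can decrease through secretion. First remeasure your responders, up and down, alongside a related drug that reaches its target without causing differentiation. Prioritize whatever only the active drug changes, however modestly. Then inspect their raw medium traces with the threshold off, because dilution hides released compounds. Advance those that rise outside, even when depleted inside, and keep undetected ones eligible. This approach is lightly tested, so verify candidates by adding them at several doses.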